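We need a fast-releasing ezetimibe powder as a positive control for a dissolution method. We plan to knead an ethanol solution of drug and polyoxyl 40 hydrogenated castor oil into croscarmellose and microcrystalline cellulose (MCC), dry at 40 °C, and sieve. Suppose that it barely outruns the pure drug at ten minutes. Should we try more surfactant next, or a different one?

Before changing ingredients, look at how they meet. A solid that is needed only for flow goes through the wet stage with everything else. Any powder present while a solution dries can receive some of the solute and become part of the granule, so one composition can give products that release at different rates.

Your flow aid is MCC. Drying with it can make release faster or slower than from a dry blend, and labs get mixed results for unknown reasons. With ezetimibe it can be slower, possibly because a matrix forms, even when solubility is high and little drug remains crystalline. Tripling the surfactant may then achieve nothing, and you could abandon ingredients that would have made a good control.

I would next try adding the MCC after drying, which can roughly double early ezetimibe release. Dissolve one part drug and 0.25–0.75 parts surfactant in minimal ethanol, and knead with about 2.5 parts croscarmellose alone. Dry for a day at 40 °C, sieve to 0.3–0.85 mm, and blend in about ten parts dry MCC. Before adopting this as your control, run it against a dry blend and against the identical composition dried with MCC, using the same granule sieve fraction, and see which leads at ten minutes.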